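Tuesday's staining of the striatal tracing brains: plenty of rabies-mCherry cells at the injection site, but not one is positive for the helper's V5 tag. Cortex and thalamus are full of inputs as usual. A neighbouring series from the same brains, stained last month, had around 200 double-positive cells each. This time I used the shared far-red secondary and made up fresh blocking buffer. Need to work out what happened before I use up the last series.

My best bet is that the V5 stain failed, most likely at the shared secondary. The neighbouring series had about 200 starters per brain and the inputs look normal, so the tracing worked. The mCherry fluoresces without staining, so it says nothing about Tuesday's antibodies.

The possibilities, in order, are these:

1. The secondary is wrong or has gone off. I'll check that it matches the V5 primary's host, and its isotype if that is a mouse monoclonal. The fix is last month's secondary or a fresh vial at about 1:500.

2. The new block is at fault. It could lack Triton, or contain serum that soaks up the secondary, such as goat serum with an anti-goat antibody. I'll remake it with 5% serum from the secondary's host and 0.3% Triton in PBS.

3. The imaging was wrong, particularly if far-red is new for this stain. Alexa 647 is barely visible by eye, so I need the camera and a known good far-red slide to check the settings.

4. The primary was omitted or has deteriorated, or the sections suffered in storage. This is less likely unless they sat in fixative.

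I'll do the label and microscope checks first, since they take minutes. Then I'll reuse a few of Tuesday's injection-site sections, floating off the coverslips in PBS if needed. One gets only a trusted secondary in correctly made buffer, for two hours at room temperature. If V5 appears, the primary bound and I can rescue the rest the same way. Another gets the full stain with fresh primary at last month's dilution, overnight at 4 °C. If only that one works, the problem was the primary step or its buffer.

If both stay blank, I'll try citrate antigen retrieval on another, staining for mCherry too because heat quenches it. The last series stays untouched until a test section works, and last month's starter counts remain my fallback.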